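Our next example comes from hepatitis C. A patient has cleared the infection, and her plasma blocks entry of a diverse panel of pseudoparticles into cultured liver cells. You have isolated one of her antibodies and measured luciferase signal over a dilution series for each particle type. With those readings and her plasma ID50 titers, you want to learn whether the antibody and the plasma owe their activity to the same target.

First see how high each inhibition curve gets before it flattens. If several settle near or below half, use absolute IC20 for every particle type. An antibody can share the plasma's target while blocking only a minority of particles, and the customary IC50 would label all that activity as resistance. With nearly complete inhibition, IC50 remains fine.

Estimate the plateau T freely, together with midpoint m and slope h. Then IC20 equals m × [20/(T − 20)]^(1/h). A positive needs T above 20 and a reproducible dose response reaching 20% within your series.

This approach rests on sparse HIV evidence, so establish your own background. Across identical particles and doses, an unrelated antibody should yield no IC20, and feeble neutralizers should remain narrow. Let only control scatter push the threshold upward.

Next, rank IC20 against plasma ID50, with resistant particles tied as least sensitive. Matching positives and a strong inverse correlation suggest a common target, which epitope mutants can test independently. Even then, an antibody stuck below half cannot supply her titers alone.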